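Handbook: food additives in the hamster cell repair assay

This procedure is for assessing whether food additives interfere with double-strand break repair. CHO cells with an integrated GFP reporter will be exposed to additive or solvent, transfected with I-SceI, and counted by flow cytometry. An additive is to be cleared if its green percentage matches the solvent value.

Every additive-treated well also receives nuclease, so fluorescence caused by the additive would pass for repair. That artifact is established only for birabresib in U251 EJ2-GFP cells, but check each additive.

1. Run additive and solvent without I-SceI at the assay's dose and duration, to isolate background.
2. Compare their green percentages before clearing anything, because extra background can mask inhibition.
3. If the increase is sizable beside the usual I-SceI signal, the readout is confounded. Withhold clearance and retest with pre-cut, non-replicating reporter plasmids.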